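When does a safety margin become a liability? Bacteria making the fluorescent protein smURFP must also supply its pigment. Strong induction leaves most chains empty, probably because protein synthesis outpaces that supply, whereas weaker induction leaves a larger share of them filled.

Generosity also backfires when droplets are cured into microgels with light. Ample initiator powder seems to guarantee setting, but particle sizes scatter, probably because surfactant in the powder destabilises droplet formation. These unrelated mechanisms share a pattern: securing one step spoils the whole.

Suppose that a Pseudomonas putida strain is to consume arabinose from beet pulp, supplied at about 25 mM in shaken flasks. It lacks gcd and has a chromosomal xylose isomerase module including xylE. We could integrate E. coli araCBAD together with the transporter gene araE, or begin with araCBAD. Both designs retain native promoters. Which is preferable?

Here araE is the margin, like the spare inducer or powder. If sugar already enters adequately, it may only hinder growth, and a workable pathway could be abandoned.

In P. taiwanensis with such a module, single-copy araE can produce long, inconsistent lags, probably from overexpression, while araCBAD gives good growth. Unlike the initiator, this ingredient can be omitted entirely. Evidence from other laboratories is mixed, however, and P. putida needs its own test.

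Begin with araCBAD, keeping the larger cassette as a comparator. Measure lag and rate in independent clones on arabinose and glucose for up to a week, and sequence late growers. Should the smaller cassette fail, introduce transport at several weak expression levels.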